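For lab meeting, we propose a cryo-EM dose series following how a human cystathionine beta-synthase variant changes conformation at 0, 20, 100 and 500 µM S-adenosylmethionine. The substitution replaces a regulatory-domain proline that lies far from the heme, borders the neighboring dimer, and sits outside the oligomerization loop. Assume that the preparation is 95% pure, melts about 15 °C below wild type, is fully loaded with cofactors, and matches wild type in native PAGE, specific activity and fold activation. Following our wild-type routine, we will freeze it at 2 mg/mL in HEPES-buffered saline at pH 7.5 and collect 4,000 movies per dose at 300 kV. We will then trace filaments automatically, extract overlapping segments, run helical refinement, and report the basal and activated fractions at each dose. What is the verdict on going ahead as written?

My main question is whether this variant forms the filaments that the whole analysis requires. Purity, cofactor loading and normal activity argue against a damaged preparation. The lower melting temperature does not itself imply unfolding in the cold, and normal activation shows that it still responds to S-adenosylmethionine.

The oligomerization loop is intact, which is encouraging, but a proline bordering the next dimer could still affect packing. Activity cannot exclude that, because CBS can be active and regulated without forming filaments. Matching native PAGE is better evidence, yet a gel may not distinguish long filaments from short assemblies if they dissociate during the run. Weakened assembly therefore remains a risk. Automatic tracing would then select whichever filaments survive, and I could mistake a change in that subset for a change in the whole population.

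I also need to compare ligand with protein. At about 61 kDa per subunit, 2 g/L divided by 61,000 g/mol gives 33 µM. Assuming one activating site per subunit, the 20 µM dose can fill at most 20/33, or about 60%, of sites. With two sites it would fill at most 20/66, or 30%. Either makes a useful intermediate point, provided the dose is understood as total ligand, so depletion does not stop the experiment.

The decision thus rests on assembly, which a brief screening session can reveal before four full collections.

I would not go ahead as written. I would first screen variant grids beside wild type at 2 mg/mL, with 0 and 500 µM ligand, comparing filament length and abundance with free particles. Helical collection should follow only if filaments dominate at both extremes, with single-particle analysis used otherwise. I suspect shorter or fewer filaments, though I am much less sure of that than of the value of looking first.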